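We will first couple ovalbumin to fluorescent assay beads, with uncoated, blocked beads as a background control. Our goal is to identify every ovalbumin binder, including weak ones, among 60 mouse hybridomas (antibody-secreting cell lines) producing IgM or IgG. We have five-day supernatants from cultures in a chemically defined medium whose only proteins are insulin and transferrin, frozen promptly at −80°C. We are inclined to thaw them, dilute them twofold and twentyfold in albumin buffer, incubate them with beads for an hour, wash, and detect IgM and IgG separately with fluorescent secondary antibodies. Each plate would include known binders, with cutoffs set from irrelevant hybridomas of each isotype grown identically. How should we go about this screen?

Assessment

Five-day hybridoma supernatants usually contain micrograms to tens of micrograms of antibody per millilitre. With so little other protein in this medium, my first concern is loss to the tube walls. Plastic holds a few tenths of a microgram per square centimetre, so a millilitre touching five square centimetres might lose a microgram or two at worst, with insulin and transferrin competing for that surface. That would rarely empty a sample, and the albumin diluent protects it from then on.

Freezing comes next. Some IgMs aggregate on thawing, particularly without carrier protein, but these samples were frozen promptly, kept very cold and face a single thaw. I would expect at most partial loss in typical samples. Even if only one microgram per millilitre remained, twofold dilution would leave about three nanomolar IgG or half a nanomolar IgM, ample for fluorescent bead detection.

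Could weak binders then disappear during washing? A single site with micromolar affinity can let go within seconds. However, a bead presents many neighbouring ovalbumin molecules, so IgG can hold with two arms and IgM with several, greatly slowing escape. The twofold dilution favours weak or scarce antibodies, while the twentyfold dilution helps where concentrated supernatant gives high background. Separate secondary antibodies keep either class from being overlooked. The albumin should not soak up specific binders, since serum albumin and ovalbumin are unrelated proteins despite their names.

Finally, sticky IgM and debris from dying cells could travel with the sample and mimic binding. Blocked, uncoated beads expose that tendency for each supernatant, and identically grown irrelevant hybridomas set a realistic background for each isotype. There is also no serum to contribute foreign immunoglobulin. Known binders on each plate will reveal failed coupling or detection.

I am reasonably confident that none of these effects would materially distort the screen. Go ahead as planned, thawing the supernatants, testing both dilutions and scoring IgM and IgG against their own cutoffs.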